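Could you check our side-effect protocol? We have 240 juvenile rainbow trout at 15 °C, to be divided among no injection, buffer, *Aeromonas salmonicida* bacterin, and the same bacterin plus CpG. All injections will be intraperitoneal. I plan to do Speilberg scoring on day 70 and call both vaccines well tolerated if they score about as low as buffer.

Add a day-21 necropsy, and look beyond adhesions, which are what Speilberg mainly grades. At that stage, expect single pigment spots to be common with plain bacterin and most CpG-group fish to be bloated with fluid, despite low scores. By day 70 the bloating will have vanished.

On both days, examine all four groups blind. Keep your score, grade pigment and adhesions individually from 0 (none) to 3 (extensive), and note distension and fluid separately. Count any excess pigment or fluid over buffer as a reaction when judging tolerance.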